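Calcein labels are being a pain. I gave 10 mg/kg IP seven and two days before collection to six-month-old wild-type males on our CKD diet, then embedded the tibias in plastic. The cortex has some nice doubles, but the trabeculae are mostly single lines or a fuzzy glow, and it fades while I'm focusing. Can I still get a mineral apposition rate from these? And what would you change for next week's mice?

Yes for the cortex, but for trabeculae only where you have distinct doubles. Divide the mean distance between label midpoints by five days, keeping periosteal, endocortical and trabecular results separate. Where there are only singles, report MAR as missing, say how many mice that affects, and give mineralizing surface. Don't measure the glow.

Crisp singles most likely reflect slow formation at six months, with labels too close to resolve. Fuzzy label can be an artifact of thick sections, but in CKD it can also mean defective mineralization or woven bone. Cut fresh 5 µm sections, leave one unstained, and stain its neighbor with Goldner or von Kossa. Sharper labels implicate the sectioning, thick osteoid suggests osteomalacia, and woven bone with marrow fibrosis indicates high turnover.

The fading is photobleaching. Use antifade mountant, turn down the lamp, focus in transmitted light, and measure from photographs.

Next week, I'd give fresh calcein at 20 mg/kg in 2% sodium bicarbonate nine days before collection, then alizarin complexone at 30 mg/kg two days before. Two colors distinguish even closely spaced labels. If time is short or turnover proves high, keep your five-day interval. Fix in 70% ethanol in the dark, include normal-diet controls to separate disease from technique, and take lumbar vertebrae, since tibial trabeculae are sparse at this age.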